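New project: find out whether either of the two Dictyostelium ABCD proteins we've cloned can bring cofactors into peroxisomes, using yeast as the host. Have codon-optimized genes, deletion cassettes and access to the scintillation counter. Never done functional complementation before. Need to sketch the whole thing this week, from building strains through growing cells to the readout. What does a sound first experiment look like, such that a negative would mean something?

Start with ATP, using rescue of octanoate oxidation in ant1 pxa1 pxa2 yeast. Octanoate enters peroxisomes without an ABCD transporter but needs ATP inside for activation by Faa2.

1. Build and PCR-verify the triple mutant, keeping pxa1 pxa2 too. Allow about a month.
2. Express each gene alone and both together, since they may heterodimerize. Use a promoter active without oleate, such as CTA1. Include empty vector, ANT1 and human ABCD1, with three transformants each.
3. Confirm full-length protein and colocalization with a red SKL marker. Test oleate oxidation in pxa1 pxa2 for independent evidence of activity.
4. Preculture selectively in 0.3% glucose, then grow overnight in 2% ethanol medium without fatty acids or Tween 80 (an oleate ester), with a 0.1% oleate culture for comparison. Oleate induces peroxisomes but can mask rescue by ABCD proteins that carry oleoyl-CoA well, apparently through competition with ATP. Try 25 °C to help Dictyostelium proteins fold.
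5. Incubate washed cells with about 10 µM [1-14C]octanoate, trapping CO2 in NaOH. Count CO2 plus acid-soluble products after extracting unused substrate, with cell-free blanks and a time course to establish linearity.
6. Check whether any rescue disappears with a Walker A mutation or FAA2 deletion. Activation also needs CoA, so confirm with a peroxisomal ATP sensor.

A negative is meaningful if ABCD1 rescues and your protein is peroxisomal and demonstrably active, yet matches vector in both media. Oleate alone won't do, because ABCD1 prefers longer chains and can rescue there while yours might be masked. A negative only argues against ATP transport in yeast. CoA and NAD need separate assays, such as uptake into proteoliposomes.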